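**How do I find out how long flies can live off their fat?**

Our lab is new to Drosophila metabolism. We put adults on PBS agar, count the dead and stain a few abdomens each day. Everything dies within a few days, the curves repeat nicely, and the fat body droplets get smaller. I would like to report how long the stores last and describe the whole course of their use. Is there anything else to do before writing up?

**Best answer:** Yes, repeat it on a different medium. Flies on PBS can die while their reserves could still support them, so your figure may be days short. Repeatable curves and shrinking droplets would occur either way. On the mineral base of the chemically defined (holidic) diet they live longer, particularly females, with an upper range of about ten days at 29°C.

Here is the procedure for a litre. I am recalling the quantities, so compare them with the published formula.

1. Autoclave 20 g agar in roughly 850 mL purified water.
2. At about 60°C, stir in 100 mL sterile buffer made with 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. Using individual stocks, add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.
4. Top up to a litre and dispense, adding none of the diet's other nutrients.
5. House 15 mated females per vial at 65% humidity. Flip them on alternate days and score deaths morning and evening.
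6. Run the same strain on PBS agar, water agar and a pH-matched mineral version lacking acetic acid. That last group tests whether the acid's roughly 10 kcal/L matters, though you should expect most of the benefit to remain.
7. Assay triglyceride and glycogen in dying flies before saying the stores are gone.

Use a pilot curve to budget staining vials for at least a week. For about three days, oenocytes gain lipid as the fat body loses it. Their droplets then decline, and after about day five small droplets appear in the neighbouring fat body. Your current series ends before that reversal.

The evidence base is small, which makes your own controls important. Whether minerals, pH or lower salt explains the benefit is unknown, and there is no conversion factor for PBS data. State the medium, strain, sex and temperature with your result.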